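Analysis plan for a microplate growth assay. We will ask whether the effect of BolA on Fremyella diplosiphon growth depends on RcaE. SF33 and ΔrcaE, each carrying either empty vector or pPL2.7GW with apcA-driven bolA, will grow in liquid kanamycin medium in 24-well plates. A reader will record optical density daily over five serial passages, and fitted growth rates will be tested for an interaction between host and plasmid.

Use 3.5 µg/ml kanamycin for SF33 wells and 6 µg/ml for ΔrcaE wells, matching controls to their host. The bolA strains grow and overexpress at these concentrations. Conventional doses lyse them, which our model could mistake for a growth phenotype. All five passages will be examined, as an initially normal curve can precede collapse. At each passage, an aliquot will be pelleted and blue or pink supernatant recorded as lysis. Lysed wells will be reported separately. We will fit rates to intact cultures, with overexpression confirmed by immunoblot against empty-vector controls.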